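Seeing a few fertilised coral eggs in a mesh container, and none in sealed controls, you might credit sperm from another colony. Yet every embryo can be self-fertilised. The controls possibly miss this because selfing starts late or differs between colonies, and it takes genotyping to tell.

What carries over to other fields is that two routes can feed one count, and a control needn't reproduce the unwanted route.

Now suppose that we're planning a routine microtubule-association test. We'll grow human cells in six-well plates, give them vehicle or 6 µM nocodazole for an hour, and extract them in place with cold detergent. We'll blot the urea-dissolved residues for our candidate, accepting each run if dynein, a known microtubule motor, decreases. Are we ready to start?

Ask how many routes lead into that band. Dynein can stay behind on microtubules, our equivalent of outside sperm, or on nuclei, our equivalent of selfing. We are trusting the vehicle well, like the sealed container, to match the second route. If it doesn't, we may throw away perfectly good runs.

And here is something that corals couldn't tell you. Nocodazole lowers tubulin in this residue, but dynein goes up, with dynactin, BICD2 and LIS1. Apparently they move to the nuclear envelope, which survives the detergent. The drug changes the background, and the band gives us the net result.

So change the acceptance rule before starting. Require a fall in tubulin and in EML4 or MAP4. Then image the candidate with and without drug, before and after extraction, to see which structure holds it.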